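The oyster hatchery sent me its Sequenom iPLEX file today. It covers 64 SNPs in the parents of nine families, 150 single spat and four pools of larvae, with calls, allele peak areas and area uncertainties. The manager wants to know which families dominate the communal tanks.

First I take x = area_A − uncertainty_A and y = area_B − uncertainty_B, because stray area at absent alleles smears homozygotes. Heterozygotes should hardly budge. Support is slim, so I'll plot clusters before and after. Dropping totals under about 3 and zeroing negatives, I calculate p = atan2(y, x)/(π/2). BB may still average 0.75, which centring heterozygotes won't repair. I'll therefore pin each SNP's three genotype means to 0, 0.5 and 1, interpolate and clamp the pools, then fit family shares to parental frequencies by nonnegative least squares.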